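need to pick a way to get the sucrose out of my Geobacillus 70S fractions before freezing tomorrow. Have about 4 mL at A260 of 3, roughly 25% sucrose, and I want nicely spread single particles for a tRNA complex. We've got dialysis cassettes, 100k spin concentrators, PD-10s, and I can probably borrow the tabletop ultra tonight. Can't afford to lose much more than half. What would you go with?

I'd use the 100k spin concentrators. You have 12 A260 units, about 290 pmol at 70 nM, so you need to concentrate as well as exchange. Even half gives you 100 µL at roughly 1.4 µM.

1. Rinse one concentrator with cold buffer, such as 20 mM HEPES pH 7.5, 100 mM potassium acetate, 10 to 15 mM magnesium acetate and 1 mM DTT.
2. Dilute the sample threefold to cut the viscosity. Spin at about 3,000 g at 4 °C, mixing gently every five to ten minutes.
3. Reduce to 400 µL, dilute tenfold, and repeat for three washes in total, leaving under 0.1% sucrose.
4. Finish near 150 µL, rinse the membrane with another 50 µL, and pool. Keep the flow-through until you've checked recovery by A260.
5. Leave on ice overnight. Tomorrow, spin out aggregates, form the complex while concentrated, then dilute to an A260 of about 8 to 12 for holey grids, or 2 to 4 for continuous carbon.

Check recovery after the first concentration. If you've already lost a quarter, rinse the membrane and switch to the ultra, pelleting the diluted sample at about 200,000 g for two hours and resuspending slowly to avoid clumps. Dialysis and PD-10s both leave it dilute, so you'd still have to concentrate.

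If your first grid shows pairs consistently joined at their 30S subunits, suspect the long hibernation factor HPF. It can copurify with 70S and may pair ribosomes after fractionation. It also blocks the tRNA sites, so check by mass spectrometry and consider an hpf deletion strain for future preps.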